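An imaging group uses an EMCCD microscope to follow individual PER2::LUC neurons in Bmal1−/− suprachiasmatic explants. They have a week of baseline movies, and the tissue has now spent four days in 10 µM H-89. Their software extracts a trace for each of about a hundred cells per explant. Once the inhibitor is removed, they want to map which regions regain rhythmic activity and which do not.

Schedule two washouts before drawing the map. Move each explant to fresh, drug-free medium with luciferin, image for three to seven days, repeat the transfer, and image for at least another week.

The reason follows from where each cell's signal comes from. A Bmal1−/− neuron has no working clock of its own, so its irregular rhythm depends on the coupled network. If the network has not restarted, its cells look arrhythmic together. A hundred silent cells thus reflect one silent network, and measuring more cells cannot reveal whether it could recover.

After prolonged H-89, that network usually stays silent through the first change and restarts after the second. This happens although H-89 is reversible and wild-type tissue resumes immediately. A map made after one change would therefore label recoverable regions as lost.

Detrend the traces, require repeated peaks with baseline-like intervals, and report recovery per explant after each change. Give controls identical transfers. The cause is unknown and the evidence is sparse, so compare both maps to check the pattern.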